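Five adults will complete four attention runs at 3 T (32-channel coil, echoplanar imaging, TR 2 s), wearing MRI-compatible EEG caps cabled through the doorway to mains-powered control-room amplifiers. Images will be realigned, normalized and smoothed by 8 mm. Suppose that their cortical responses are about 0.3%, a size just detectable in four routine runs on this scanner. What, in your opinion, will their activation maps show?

MRI detects a very weak radio signal, near 128 MHz at 3 T, and relies on the room's continuous shielding to exclude interference. EEG signals normally leave by optical fiber or through a filtered penetration panel. Here the cables prevent the door from sealing and act as antennas, carrying noise from mains-powered electronics straight to the head coil. MRI-compatible caps alone usually cause modest, mostly superficial artifacts, but their compatibility does nothing to close this route.

Expect increased noise across the brain, possibly with stripes or spikes, and reduced temporal signal-to-noise ratio. The size of the loss depends on the equipment, but a barely detectable 0.3% response leaves no margin. For illustration, 50% more noise would turn a t value of 3.5 into about 2.3. Realignment and routine smoothing will not restore that sensitivity.

The maps will probably show patchy or absent activation despite real cortical responses. Before scanning anyone, use battery-powered MR-compatible amplifiers with optical output, close the door, and compare phantom temporal signal-to-noise with and without the EEG running.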